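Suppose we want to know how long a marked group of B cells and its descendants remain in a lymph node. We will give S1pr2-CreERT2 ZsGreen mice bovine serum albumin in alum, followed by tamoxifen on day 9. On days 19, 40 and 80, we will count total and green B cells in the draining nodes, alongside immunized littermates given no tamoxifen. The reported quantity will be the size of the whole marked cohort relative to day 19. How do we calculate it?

Begin with how a cell becomes green. Tamoxifen allows Cre to remove a stop cassette in cells expressing the driver. The change is permanent and inherited, so a green cell at harvest was marked during the pulse, descends from such a cell, or belongs to a lineage that recombined without tamoxifen.

The pulse marks activated B cells as well as germinal center cells. That matters when green memory is called germinal center-derived, since up to about half of it shows little recent division and may have arisen elsewhere. Experience varies from lab to lab, so such a claim calls for checking the cells and resolving any mixture with a division reporter or a restriction to switched memory. Here the quantity is the size of the whole marked cohort. A cell belongs to it whatever its origin, so the ordinary calculation applies.

1. For each treated mouse at time t, let B be the total number of B cells in the draining nodes and f the fraction that is green.

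2. Let b be the mean green fraction in no-tamoxifen littermates harvested on the same day. Matching the day allows for background that accumulates over time.

3. Let p be the fraction that is green because of the pulse. Background accounts for b, so f = p + b, and p = f − b.

4. Convert this to a count, N = B × (f − b). A count is needed because the node changes size as the response subsides.

5. Average N across mice at each harvest and calculate R(t) = mean N(t) / mean N(19).

6. Obtain a confidence interval by resampling treated and control mice within each harvest and repeating the calculation.

R reflects the net result of division, death and migration, which is what the question asks for. Plot it at days 19, 40 and 80, and report it as the persistence of the marked cohort in the draining nodes.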